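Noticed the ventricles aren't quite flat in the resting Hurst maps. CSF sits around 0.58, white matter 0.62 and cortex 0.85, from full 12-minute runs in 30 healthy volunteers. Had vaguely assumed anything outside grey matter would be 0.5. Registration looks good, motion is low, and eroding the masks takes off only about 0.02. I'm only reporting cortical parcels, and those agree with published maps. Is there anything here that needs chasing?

No, nothing here needs chasing. That ordering, with cortex well above white matter and CSF, is what you'd expect from healthy resting data.

An exponent of 0.5 means uncorrelated noise, and nothing obliges tissue outside grey matter to behave that way. Ventricular signal carries slow fluctuations from breathing, vascular volume changes and CSF flow, along with aliased cardiac pulsation and some scanner drift. White matter has a weak BOLD signal of its own. Some estimators also read slightly high on finite series, so 0.58 and 0.62 are unremarkable.

You've already made the useful checks. Good registration and low motion deal with the usual suspects, and the drop of only 0.02 with erosion suggests that partial volume contributes little. Agreement with published cortical maps is further reassurance for the part you're reporting.

Go ahead with the parcel analysis as it is. Don't subtract the CSF value or tune the preprocessing to bring it to 0.5, because exponents don't combine additively and extra filtering could distort the cortical estimates. In the methods, give the estimator, fitting range, filtering and nuisance regressors, since absolute values depend on all of them. I'd also include the three tissue means as a one-line quality check, which shows readers that the strong persistence is concentrated in cortex.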